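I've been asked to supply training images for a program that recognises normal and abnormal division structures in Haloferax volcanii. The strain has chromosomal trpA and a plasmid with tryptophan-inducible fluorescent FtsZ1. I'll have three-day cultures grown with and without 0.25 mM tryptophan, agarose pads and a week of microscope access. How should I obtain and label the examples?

It would be easy to label one culture "negative" just because its switch is off. But suppression seldom reaches zero, and what survives can mimic the signal. Electrophysiologists meet this in a chloride channel mutant whose supposedly disabled slow gate still shuts, contaminating their counts of fast closures.

My stray events would be spots from stationary-phase leakage, probably made visible by self-assembly. Calling them background would teach the program to ignore real protein, while a single "foci" label would make the cultures look alike.

Foci can be equally prevalent in both, so I need separate classes: several small, dim spots for uninduced cells, and one focus about ten times brighter for induced cells. The latter tends to persist and is probably an aggregate, so I can't call it normal. I'll take true negatives from plasmid-free cells, holding exposure constant. For normal rings, I'll regrow the uninduced culture for 12 to 18 hours to clear its spots, trying 0 to 0.25 mM tryptophan from dilution and rejecting doses that give bright single foci.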